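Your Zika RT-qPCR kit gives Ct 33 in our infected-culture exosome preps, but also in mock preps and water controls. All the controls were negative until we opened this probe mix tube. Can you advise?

The new probe mix is most likely contaminated with Zika template or amplicon. Set it aside and run several water controls with it and with an unopened tube, ideally from another lot, using fresh water and master mix.

If only the suspect tube is positive, request a replacement, quoting the lot number and attaching the curves. If both are, replace the other reagents and clean the bench and pipettes with 10% bleach, then water. A signal without reverse transcriptase indicates DNA contamination, while a slow, linear rise suggests degraded probe.

Treat the affected runs as invalid, including the infected preps, and retest the stored RNA once the controls are negative. Aliquot the replacement away from positive controls and PCR products.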